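A requirement modelled on ordinary positives throws away the unusual ones. Biochemists who insist that two membrane proteins must each pull the other out of an extract lose many true partners. Capture often works in just one direction, perhaps because the antibody cannot reach one protein's tag.

Geneticists who recognise fly mutants only by a changed PCR product near an excised transposon can lose a line that makes no detectable protein. Its defect may be small and far away. In both cases, a different kind of evidence recovers the rejects.

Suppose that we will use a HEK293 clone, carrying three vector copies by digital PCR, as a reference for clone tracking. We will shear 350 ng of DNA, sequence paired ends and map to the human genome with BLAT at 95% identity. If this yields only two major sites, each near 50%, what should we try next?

An independent count would then exceed a filtered one. Because a filter rejects the same class every time, more sequencing is unlikely to help. The identity threshold corresponds to two-way capture or the changed band, and the third site to the lost partner or mutant. Its absence would raise the other two from a third to a half, and we might wrongly blame the digital PCR.

Realign the existing reads first. A 95% cutoff can discard nearly everything from a real site, probably because its flank differs from the reference. Merely relaxing BLAT may recover only part, so use BWA-MEM with no identity cutoff. Filter on mapping quality, three exact genomic bases at the junction and 60 aligned bases. Quantify with unique molecular identifiers or raw reads, since even corrected shear-length counts understate abundant sites. If the cutoff was responsible, three sites should appear near a third each.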